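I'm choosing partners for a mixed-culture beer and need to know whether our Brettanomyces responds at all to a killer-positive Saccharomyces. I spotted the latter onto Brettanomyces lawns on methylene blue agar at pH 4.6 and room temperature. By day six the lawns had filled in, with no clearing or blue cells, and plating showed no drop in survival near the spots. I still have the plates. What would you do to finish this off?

Readings like these arise whenever lawn cells keep growing and stay alive, which can include cells responding by elongation. Your three negatives therefore share one blind spot.

Keep the plates and watch for a late, raised white ring resembling heavy growth. Start fresh ones pairing the killer with its toxin-cured derivative. Try readings every other day for two weeks, although that timing is untested. Ring or no ring, count elongated cells per normal cell beside both spots and in remote lawn. An increase confined to the killer supports a toxin response. Evidence comes from another species, so let microscopy decide.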